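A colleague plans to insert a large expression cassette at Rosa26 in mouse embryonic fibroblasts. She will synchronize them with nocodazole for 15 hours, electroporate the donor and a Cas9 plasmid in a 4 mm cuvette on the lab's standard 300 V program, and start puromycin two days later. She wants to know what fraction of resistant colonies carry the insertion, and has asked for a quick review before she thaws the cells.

The voltage needs changing. With a large plasmid, 300 V kills most nocodazole-pretreated cells in at least one such fibroblast line, whereas over 80% survive 250 V after her length of treatment. She could lose most of her culture before selection begins.

Because laboratories get differing results, she should split one synchronized culture equally among no pulse, 250 V and 300 V, using one clean DNA preparation. The next day, she should count live transfected cells and gauge survival against the unpulsed sample. She should proceed at 250 V unless 300 V yields as many or more.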